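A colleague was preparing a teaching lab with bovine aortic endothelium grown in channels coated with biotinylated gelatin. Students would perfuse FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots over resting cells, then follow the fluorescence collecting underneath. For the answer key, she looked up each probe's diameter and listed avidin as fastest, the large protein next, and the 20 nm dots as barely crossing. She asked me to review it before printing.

The two proteins are in the right order, but the dots probably belong at the top. Diameter ranks tracers only when they take the same path. The proteins are sieved at junctions, whereas these dots appear to pass through cell bodies, which offer far more area. Their apparent permeability at rest can be about four times that of avidin and over ten times that of the large protein. Students using her key could mistake a healthy monolayer for a damaged one.

The key should read dots, avidin, then phycoerythrin-NeutrAvidin. That expectation rests on one cell type and one dot formulation, so she should rehearse with her bovine cells. After measuring baseline rates, she should add 10 nM platelet-activating factor to reveal protein leak sites and overlay the deposits on cell outlines and nuclei. Lines and corner spots indicate junctions, while a diffuse signal sparing nuclei suggests passage through cells. Dots held in thin cytoplasm would look similar, so the key should say "apparent permeability" unless the signal remains after the cells are removed.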